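When you see a bright spot in a worm's neuron, whose behaviour are you watching? The fluorescent tag mNeonGreen forms spots there unaided, probably by clumping. A protein that normally spreads evenly could therefore seem to live in a compartment.

Or take a yeast mutant that eases defects at the end of cell division. Add a detection tag, and it reportedly makes those defects worse, for reasons still unknown. These cases need not share a mechanism, but in each we would blame the protein for something that depends on its label.

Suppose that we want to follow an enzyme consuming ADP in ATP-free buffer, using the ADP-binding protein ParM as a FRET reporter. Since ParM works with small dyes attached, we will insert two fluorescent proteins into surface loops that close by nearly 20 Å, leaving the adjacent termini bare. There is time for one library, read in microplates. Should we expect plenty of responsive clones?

Notice that we are predicting a heavily modified molecule from a barely modified one. Large attachments near working parts can hinder those parts. The fluorescent proteins are our labels, and the loops our working parts, so expect few hits, probably because folding or closure suffers. We might then blame ParM itself.

What analogy couldn't tell you is that ParM's nearly stationary termini yield more hits, including a good sensor. The probable explanation is that transfer depends on the angle between fluorophores as well as their distance. So spend your library on donor–linker–intact ParM–linker–acceptor. Try all 25 pairings of five native or circularly permuted donors and five such acceptors, and retain those whose peaks shift reproducibly in opposite directions with ADP.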